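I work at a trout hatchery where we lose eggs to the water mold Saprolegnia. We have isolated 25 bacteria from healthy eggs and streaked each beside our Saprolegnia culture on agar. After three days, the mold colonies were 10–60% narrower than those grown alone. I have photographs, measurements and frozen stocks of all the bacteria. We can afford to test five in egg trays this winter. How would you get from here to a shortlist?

I would rerun the plates with all 25 and add a recovery test. A narrow colony may resume growing as soon as the bacterium is gone, whereas a wider one may have been killed late. Your lethal isolates, if you have any, could be anywhere in the present ranking.

1. Obtain at least one more Saprolegnia strain, as susceptibility to killing can differ sharply. Prepare every pairing in triplicate or more.

2. Include the mold alone and the mold beside a non-antagonistic bacterium. An inactive neighbor also reduces growth, so this sets the level a candidate must beat.

3. While the lone colonies are still short of the edge, record their diameter, C, and the paired diameter, T. Percent inhibition is 100 × (C − T)/C. Note any fading of the mycelium over the following days.

4. Cut one standard plug of mold from a fixed position on every dish, away from the streak, and put it on fresh medium. Do this for poor inhibitors and controls too, because skipping them defeats the purpose.

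5. When control plugs have grown out well, calculate vitality as 100 × treated regrowth/control regrowth, without counting the plug. A score near 100 means the effect was temporary, and zero points to killing.

6. Compare replicates and look at what emerged. Flag plugs with bacterial growth, since carried-over bacteria can make living mold seem dead.

7. List inhibition and vitality strain by strain. Start with bacteria that eliminate most or all regrowth in one strain and beat the inactive control against the others. Give spare trays to other killers and the strongest temporary inhibitors.

8. Identify the finalists and exclude any that threaten fish or staff.

The evidence for this approach is limited and comes from a plant pathogen, so let your own controls set the timing and baselines. No combined score has been validated, and agar will miss effects that depend on the host. Put both killers and suppressors in the trays, preferably under natural exposure, to learn which saves more eggs.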